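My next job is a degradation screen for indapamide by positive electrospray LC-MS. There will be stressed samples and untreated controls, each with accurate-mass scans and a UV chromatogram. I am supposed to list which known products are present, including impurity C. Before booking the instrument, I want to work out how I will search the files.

Calculated [M+H]⁺ values will do for the parent (366.0674) and 3-methylcinnoline (145.0760). For impurity C, I need 147.0917 as well as 149.1073, because the expected ion may carry so little signal that I'd overlook the compound. Nobody knows why, though oxidation in the source or in the standard is possible.

I also mustn't name a peak from 147.0917 alone, as protonated 2-methylindol-1-amine has that very mass. Retention time against an impurity C standard will make the assignment, with a separation check if I can obtain the aminoindole.

My first injection will therefore be newly dissolved impurity C, in full scan with the collision energy low. I'll compare two separate ±0.003 Da traces with its main UV peak. Should both track it, I'll start with 147.0917 but settle on whichever has reproducibly better signal-to-noise in spiked matrix. Should 147.0917 be the sole ion, I'll take it once NMR or a new lot verifies the standard. Should it be absent or come out at another time, I'll work with 149.1073.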